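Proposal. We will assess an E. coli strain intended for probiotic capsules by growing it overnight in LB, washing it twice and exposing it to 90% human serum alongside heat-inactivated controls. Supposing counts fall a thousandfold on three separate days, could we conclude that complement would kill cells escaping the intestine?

Review. The inference assumes that cells raised in one setting represent cells from another, but living things retain the effects of their upbringing. Mouse melanoma cells that have grown crowded form poorer tumours despite high viability, probably because they have matured. Your LB culture may likewise carry a vulnerability that intestinal cells lack, giving false reassurance.

You could conclude only that LB-grown cells are sensitive. A probiotic killed after LB can multiply in serum after glucose minimal medium. Nobody knows why, but the few strains examined directly from mouse feces resemble minimal-medium cultures. Please add M9 with 0.4% glucose, omitting yeast extract, casamino acids and iron. Base the safety claim on the highest survival, and confirm with uncultured fecal cells from colonized mice if feasible.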